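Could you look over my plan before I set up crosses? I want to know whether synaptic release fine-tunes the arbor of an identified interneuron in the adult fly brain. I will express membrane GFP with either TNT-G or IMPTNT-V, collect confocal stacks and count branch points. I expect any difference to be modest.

Add flies carrying only the driver and GFP, in the same background. IMPTNT-V can slightly alter branching and may retain activity, so using it as your only baseline could hide a modest effect.

Call the mean counts R (reporter only), I (inactivated) and T (active). Report T − R for the total change, I − R for the control's own effect, and T − I for what active toxin adds, each with a confidence interval. Consider IMPTNT-V neutral only if the I − R interval excludes shifts that matter. The evidence comes from one cell type, so measure yours.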